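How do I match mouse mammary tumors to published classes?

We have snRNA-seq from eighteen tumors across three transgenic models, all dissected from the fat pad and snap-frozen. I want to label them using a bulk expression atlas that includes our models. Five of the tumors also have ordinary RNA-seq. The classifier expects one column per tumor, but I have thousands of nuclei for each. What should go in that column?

Use the summed raw counts of the neoplastic nuclei alone. Find them with epithelial markers plus inferred copy-number changes, and leave out adipocytes, fibroblasts, vessels, leukocytes and normal ducts.

You might expect that including everything would best mimic the atlas. However, cell types differ in RNA content and in how readily they yield nuclei, and your piece may have caught extra fat pad. The total can thus be quite unlike that tumor's bulk profile and may match atlas samples simply because they are fatty too. If an atlas cluster is defined by adjacent normal gland, treat it as contamination.

Quantile-normalize your columns to the atlas's log scale. For each gene, subtract the mean difference between your tumors and the atlas expectation for their genotypes. Then classify using the atlas's genes and centering.

This has not worked equally well for everyone, and it may miss classes defined mainly by stroma or immune cells. Build all-nuclei columns as well, and see which version agrees with your five bulk samples before trusting the rest.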